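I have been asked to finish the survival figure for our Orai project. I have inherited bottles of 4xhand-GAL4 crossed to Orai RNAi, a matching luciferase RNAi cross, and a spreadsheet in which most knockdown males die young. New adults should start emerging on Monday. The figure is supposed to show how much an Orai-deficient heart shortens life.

Before trusting that spreadsheet, I should ask where else this driver acts. The wing hearts express hand, which is probably why Orai or Stim knockdown with it ruins wings. My males could be getting stuck in their food while the luciferase males walk free. That mechanism is unproven, but leaving wings on can make the deficit about 2.5 times too large.

So Monday's job is clipping. I will log wing damage, then cut both wings near the hinge from every male that eclosed that day, luciferase and normal-looking males included, with equally brief CO₂. Picking undamaged flies instead could enrich for weak RNAi.

I need three independent cohorts of about 30 per genotype, at most ten per vial at 25 °C, scored and flipped every three days. The figure will report the clipped control Kaplan–Meier median minus the clipped knockdown median for each cohort. Unclipped siblings will tell me how much extra deficit the wings add.

I will also set up tinC-GAL4 today. It leaves wings intact, and I want its agreement because clipping cannot rule out other hand-expressing tissues.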